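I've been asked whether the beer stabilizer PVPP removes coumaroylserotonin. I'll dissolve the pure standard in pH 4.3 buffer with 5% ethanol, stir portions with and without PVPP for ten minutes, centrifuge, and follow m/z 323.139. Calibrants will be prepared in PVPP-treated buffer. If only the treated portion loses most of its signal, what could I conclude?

Leachates might suppress ionization, but my calibrants will contain them too.

I'd be letting one mass stand for one compound, which fails when a sample supplies others of equal mass and their signal is credited to the expected one. Beer from Fusarium culmorum-infected malt does this. Its 323.139 marker yields cinnamoyl at 131.05 instead of coumaroyl at 147.04, with the extra oxygen on the amine.

That mistake requires a source of the other compound, though, and my tubes contain no malt or beer. The starting signal comes from the standard I weighed in. I'll integrate 323.139 as usual, compare treated with untreated, and read such a drop as removal of coumaroylserotonin from this buffer by PVPP.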